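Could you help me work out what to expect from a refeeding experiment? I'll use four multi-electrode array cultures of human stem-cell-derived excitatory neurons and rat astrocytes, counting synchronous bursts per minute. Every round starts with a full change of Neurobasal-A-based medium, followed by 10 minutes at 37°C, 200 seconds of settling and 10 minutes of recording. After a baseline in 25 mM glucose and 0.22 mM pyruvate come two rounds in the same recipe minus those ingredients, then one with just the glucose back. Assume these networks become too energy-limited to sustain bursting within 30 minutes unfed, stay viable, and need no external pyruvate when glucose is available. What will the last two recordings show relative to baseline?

The second glucose-free recording should show few or no synchronous bursts, and the final recording should show bursting return, probably to somewhere near baseline, although recovery may still be incomplete.

Each round takes a little over 23 minutes, plus handling. The first glucose-free recording therefore covers roughly minutes 13 to 23 of deprivation, when astrocyte glycogen and residual glucose may still support some activity. The second medium change supplies no new glucose or pyruvate, so the next recording covers roughly minutes 37 to 47. That is entirely beyond your 30-minute limit. Synchronous bursts depend on vesicle recycling and the restoration of ion gradients, both of which use a lot of ATP, so bursts can disappear even while scattered spikes remain.

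Omitting 25 mM glucose also lowers osmolarity by about 25 mOsm/L, roughly 10%. Could that account for the change instead? It would have to suppress bursting strongly, whereas a modest hypotonic shift tends to make networks more excitable. It also arrives with the first glucose-free change and gets no larger with the second. It might nudge the rate in the first deprivation recording, but it cannot keep an energy-depleted network bursting, and it is reversed when you add the glucose back. It doesn't alter either prediction.

On refeeding, the cells are still viable, and glucose uptake and glycolysis resume within minutes, supplying both ATP and pyruvate for the mitochondria. They have about 13 minutes to recover before recording starts, which should be enough for coordinated firing to resume. Every recording follows the same medium change and settling period, so that disturbance is shared with the baseline.

Expressed against each culture's own baseline, expect a burst rate close to zero, followed by a clear recovery with glucose alone.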